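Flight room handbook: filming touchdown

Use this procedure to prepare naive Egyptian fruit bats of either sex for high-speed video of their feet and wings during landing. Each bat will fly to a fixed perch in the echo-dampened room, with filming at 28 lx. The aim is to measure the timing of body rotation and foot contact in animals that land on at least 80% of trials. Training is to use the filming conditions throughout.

Training under the test conditions is appropriate here. It becomes a problem when tests take place in near darkness, at about 0.76 lx, where beginners fail to achieve 80% even over roughly 100 trials. Those projects need initial training and further practice in the light, followed by dim retraining with the perch unmoved. Filming takes place at 28 lx, a level at which naive bats learn the task, so a single stage is sufficient.

1. Set the room to 28 lx and confirm it with a meter. Measuring at the same point each day keeps the sessions comparable.

2. Clamp the perch and mark its position. Trained bats rely on their memory of where it is, and the cameras will be focused on that spot.

3. Install the cameras before the first session. The animals can then become familiar with the room as it will be during filming.

4. Release each bat from a consistent starting point and reward landings promptly. A regular routine makes it clear which behavior earns food.

5. Score every trial for each individual, dividing landings by trials at the end of the day. A group average can conceal a bat that has not learned.

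6. Continue until the bat scores at least 80% on two consecutive days. The second day guards against passing an animal on one lucky session.

7. If the group makes no progress, examine the perch and reward. The bats need a surface they can grip and food they are willing to work for.

8. Calibrate the cameras and check that the feet and wings remain in view through contact, since hidden movements cannot be timed.

9. Begin filming each bat once it qualifies. There is no lighting change to prepare for, so keep the room at 28 lx from the first training flight to the last recording.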